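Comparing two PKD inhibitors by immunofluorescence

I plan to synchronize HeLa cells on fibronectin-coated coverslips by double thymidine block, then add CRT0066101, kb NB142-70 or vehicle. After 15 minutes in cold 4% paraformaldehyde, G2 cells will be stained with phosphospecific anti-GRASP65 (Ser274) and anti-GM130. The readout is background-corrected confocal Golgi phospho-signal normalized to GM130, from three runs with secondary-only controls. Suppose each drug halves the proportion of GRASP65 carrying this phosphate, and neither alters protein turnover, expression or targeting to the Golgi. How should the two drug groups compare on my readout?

The two drug groups should look alike, each giving about half the vehicle value. With staining in the linear range, the background-corrected phospho-signal follows the amount of phosphorylated GRASP65 at the Golgi, and each drug reduces that by the same factor.

What could undo this is that GM130 is a different protein from the one carrying the phosphate. If one drug also depleted GRASP65 or displaced it from the Golgi while sparing GM130, its ratio would fall further and it would look like the stronger inhibitor. For example, losing 20% of the protein on top of halving its phosphorylation would give 0.4 instead of 0.5. That requires a change in turnover, expression or Golgi targeting, however, and you have specified that neither drug alters these. The amount of GRASP65 per unit of GM130 is therefore the same in all three groups, making GM130 a sound reference.

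So the straightforward reading holds. With vehicle set to 1, expect roughly 0.5 for both CRT0066101 and kb NB142-70, with only experimental scatter between them.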